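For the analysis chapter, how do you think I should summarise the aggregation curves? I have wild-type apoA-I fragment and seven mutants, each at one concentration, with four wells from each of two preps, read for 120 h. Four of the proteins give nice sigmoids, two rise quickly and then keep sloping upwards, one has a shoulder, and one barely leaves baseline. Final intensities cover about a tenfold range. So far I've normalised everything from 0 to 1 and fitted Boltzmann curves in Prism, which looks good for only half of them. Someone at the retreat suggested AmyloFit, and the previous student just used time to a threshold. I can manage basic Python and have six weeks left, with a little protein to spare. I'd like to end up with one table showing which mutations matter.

I would use model-free measurements, with time to half-maximal signal as the main comparison. Boltzmann fits assume a shape that half your proteins lack, and AmyloFit needs a concentration series to distinguish mechanisms convincingly.

1. Return to blank-subtracted data and plot every well. Normalising makes the nearly flat mutant look like an aggregator.
2. Smooth lightly in Python and interpolate the times to 10% and 50% of the rise. A fixed fluorescence threshold would favour bright variants.
3. Flag the two sloping proteins as having no plateau, and check whether their ranking holds using 96 h instead of 120 h as the endpoint. Record the shoulder, and report the flat mutant as “no clear rise by 120 h”.
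4. Average the wells within each prep and show both values, since your independent n is two.
5. Give the table columns for curve shape, both times, half-time relative to wild type and final intensity. Highlight mutations that shift the same way in both preps by clearly more than the variation between preps.

Use the spare protein for one repeat, then pellet the endpoints and measure what remains soluble. That adds a percentage aggregated column and tests whether the tenfold range reflects amount or ThT brightness. If you can get EM time, look at the flat mutant first.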